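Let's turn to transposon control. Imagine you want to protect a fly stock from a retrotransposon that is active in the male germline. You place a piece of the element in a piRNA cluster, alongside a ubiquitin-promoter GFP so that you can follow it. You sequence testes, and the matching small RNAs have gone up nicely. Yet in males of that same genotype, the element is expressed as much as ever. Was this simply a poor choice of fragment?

You can't tell until GFP is gone. Such a powerful promoter may spoil the RNAs' activity while leaving them countable. That idea rests on a single construct, so test it. Delete the marker using flanking loxP sites or editing, check by PCR that your fragment survived, and remeasure silencing and small RNAs against matched parental and GFP-bearing flies. Trust the deleted version. Then seek agreement by increasing the same RNAs from their natural locus. And don't assume Kipferl mutants achieve that. Show the increase first, with replicates, in testes of the genotype you score.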